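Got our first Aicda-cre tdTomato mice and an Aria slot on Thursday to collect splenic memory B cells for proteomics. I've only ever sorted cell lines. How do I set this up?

Sort live CD19+ CD38+ GL7- Tomato-bright singlets, but add memory markers. Aicda-cre can label developing B cells, so in young unimmunized mice most Tomato+ cells may be naive, even after you exclude CD93+ transitional cells. I'd exclude CD3, CD138, CD43 and CD93, then collect IgM- IgD- switched cells and IgM+ CD80+ PD-L2+ cells separately, plus Tomato-negative IgD-high cells for comparison. You will lose marker-negative memory. Switched cells may number only thousands to tens of thousands per spleen, so stain one mouse before Thursday and ask your proteomics core whether you need to pool. Not every line has much developmental labeling, so check that mouse's T2 transitional cells (CD93+ IgM-high CD23+). If they're labeled nearly as often as mature cells, Tomato alone barely selects for memory.

Mash spleens through a 70 µm strainer into cold PBS with 2% FBS and 2 mM EDTA, lyse red cells, and enrich B cells by magnetic negative selection. Fc block, stain for 25 minutes on ice, wash, add DAPI, and filter at 10 to 20 million cells per mL.

Tomato is very bright, so avoid PE and its nearby tandems. Bring unstained reporter cells, nonfluorescent splenocytes, single-stain controls, and fluorescence-minus-one controls for CD80 and PD-L2. Ask for the 70 or 85 µm nozzle, purity mode, 4°C and about 5,000 to 8,000 events per second. Lymphocytes are much smaller than most cell lines, so raise your forward scatter voltage.

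Collect into PBS in low-bind tubes without serum or BSA, which would swamp the mass spectrometry. Check purity, wash twice in PBS, and snap-freeze equal cell numbers. Below roughly 20,000 cells, wash before sorting and collect straight into the core's lysis buffer instead.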